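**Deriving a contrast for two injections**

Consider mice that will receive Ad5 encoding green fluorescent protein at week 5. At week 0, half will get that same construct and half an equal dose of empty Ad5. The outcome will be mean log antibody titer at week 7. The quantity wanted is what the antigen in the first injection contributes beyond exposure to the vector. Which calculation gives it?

Let m be the response to the final dose alone, v the change from earlier vector exposure, and g the priming antigen's further contribution. Twice-vaccinated mice average m + v + g, while empty-first mice average m + v. Subtraction leaves g.

The prime's total benefit, v + g, would require a buffer-first group to measure v, which is usually negative in mice but differs between labs.

Here only g is wanted, and v cancels whatever its sign. Keep the empty-vector control and report the difference with its confidence interval.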